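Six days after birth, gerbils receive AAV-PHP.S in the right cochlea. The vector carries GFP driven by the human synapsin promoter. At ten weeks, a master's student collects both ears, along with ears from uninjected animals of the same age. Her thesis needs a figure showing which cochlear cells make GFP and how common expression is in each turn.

**1. Which cells should she expect to be green?**

She should expect spiral ganglion neurons and possibly most inner hair cells. This neuronal promoter does not guarantee neuronal confinement. The evidence is limited to small gerbil groups at one titre, so she must check both populations herself.

**2. How should she prepare and score the tissue?**

After decalcification, she should slice it at 220 µm, perpendicular to the modiolus. This displays hair cell rows beside the neurons supplying them, whereas thin mid-modiolar sections offer too few hair cells for a convincing negative. She should label GFP, parvalbumin for neurons and calretinin for hair cells, then clear and confocally image one slice per turn. A hair cell is positive when its GFP exceeds mean non-neural background plus two standard deviations.

**3. Which numbers belong in the figure?**

She needs total and positive densities, per ganglion volume for neurons and per 100 µm for hair cells. Positive divided by total gives transduction. Dividing each by uninjected density gives yield and survival respectively, exposing cell loss.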